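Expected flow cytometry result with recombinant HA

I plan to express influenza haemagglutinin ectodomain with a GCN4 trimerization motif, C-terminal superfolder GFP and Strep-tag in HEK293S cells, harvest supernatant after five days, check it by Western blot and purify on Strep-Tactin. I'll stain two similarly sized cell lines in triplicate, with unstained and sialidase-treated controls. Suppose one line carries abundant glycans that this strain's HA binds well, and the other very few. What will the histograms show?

Each HA chain first enters the endoplasmic reticulum, where it folds, acquires glycans and trimerises with help from GCN4. The attached GFP could in principle interfere, but it would have to disable much of the population to erase staining. Superfolder GFP folds readily and independently, and it sits beyond the trimerisation motif at the end normally anchored in the membrane, more than roughly 10 nm from the receptor-binding sites. Badly folded HA also tends to be retained in the cell. A Western blot does not prove native structure, but serious disruption is unlikely with this arrangement.

The secreted trimer then spends up to five days in medium before a mild, near-neutral purification. Neither step should approach the acidity that triggers its fusion rearrangement, and uncleaved HA is comparatively stable. If the cells are the commonly used GnTI-deficient HEK293S line, its own N-glycans also lack sialic acid that could obstruct binding.

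The more demanding moment comes during staining and washing. A single HA site binds sialic acid with roughly millimolar affinity and lets go quickly, so the trimer depends on multiple contacts and rebinding. This can defeat free trimers on sparse or poorly matched receptors. Here, however, the positive line offers a dense, flexible coat of well-matched glycans, which favours retention. Dissociation is more likely to reduce brightness than to remove the difference. Cold staining and prompt acquisition will help, and precomplexing with anti-Strep-tag antibody can strengthen a weak signal.

The receptor-rich line should give a GFP histogram clearly shifted to the right of its unstained control, while the receptor-poor line should remain at or slightly above its own background. Sialidase treatment should move the positive peak most of the way back to baseline, confirming sialic acid-dependent binding. The size of the shift will depend on the strain and probe concentration.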